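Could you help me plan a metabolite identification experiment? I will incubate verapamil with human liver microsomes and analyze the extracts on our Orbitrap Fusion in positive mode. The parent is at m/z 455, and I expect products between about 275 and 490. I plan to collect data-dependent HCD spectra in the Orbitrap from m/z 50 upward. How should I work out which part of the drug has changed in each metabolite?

Your scans begin at m/z 50, while all your precursors lie above 250. On a Fusion, that combination can weaken fragments above roughly five times the first mass, the scan's lower limit. You could lose the large fragments that help locate a modification. The evidence is limited to a few unquantified spectra, and labs differ in what they see, so test this before running the extracts.

1. Infuse a standard near m/z 400 that fragments on both sides of 250. Verapamil should serve.
2. Alternate first masses of 50 and 85 several times, holding everything else fixed.
3. Compare absolute intensities. The instrument is affected if ions above 250 reproducibly gain at the higher start while those at 85–250 change little.
4. If it is affected, adopt 85, a workable start that has not been shown to be the best. Confirm that the standard shows its expected heavy fragments and matches its library spectrum.
5. A start of 85 may still weaken ions above about 425. If you need those, compare 85 with a higher start using a heavier standard. If they gain, try about one fifth of the heaviest needed fragment's m/z, such as 95 for 475. This is an extrapolation and sacrifices more small ions.
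6. If you need fragments below 85, try an extra injection starting at 50. Its benefit is unproven, so confirm that they appear.
7. Run the incubations alongside time-zero and no-NADPH controls, and find candidate metabolites by accurate mass.
8. Compare each candidate's fragments with the parent's. Shifted fragments generally contain the modified region, while unshifted ones generally do not. Never assign a site from a missing peak alone.

Acquire the metabolite spectra from 85 if the heavy ions gain and the lighter ones hold steady. If they do not gain, keep 50.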